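You cannot reset a living thing by starting a stopwatch. Offer a predatory bug nothing but mediocre prey for two days, and its appetite depends on the previous menu. If it has just had rich food, it eats far fewer than a bug kept on those prey throughout, probably by drawing on reserves.

Yeast also brings its past along. Shift it from slow continuous culture to almost no growth, and cultures that waited longer beforehand can show lower survival and yield. We don't know the mechanism. What bug and yeast share is that the period before measurement helps determine the measurement.

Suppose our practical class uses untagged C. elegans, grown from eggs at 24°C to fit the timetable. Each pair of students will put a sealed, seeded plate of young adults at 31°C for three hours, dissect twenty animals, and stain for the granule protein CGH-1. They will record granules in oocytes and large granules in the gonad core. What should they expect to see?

A growth condition has been chosen for convenience, as though its influence ended when the assay began. But bodies stay adjusted to where they have lived. For the bug's menu or the yeast's wait, read the worms' incubator. That tells us where to look, though the outcome is something you have to know about worms. Each pair will see oocyte granules but perhaps one animal with large core granules, or none, and may conclude that only oocytes respond.

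Warm rearing nearly abolishes the large core granules, possibly by acclimating the animals, and even a heat-shock reporter would look normal. So change the timetable and raise the worms at 20°C from hatching. Pick mid-L4s about two days after plating L1s, give them another 18–20 hours at 20°C, then heat and dissect promptly. Each pair should then find large core granules in roughly eighteen of their twenty animals.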